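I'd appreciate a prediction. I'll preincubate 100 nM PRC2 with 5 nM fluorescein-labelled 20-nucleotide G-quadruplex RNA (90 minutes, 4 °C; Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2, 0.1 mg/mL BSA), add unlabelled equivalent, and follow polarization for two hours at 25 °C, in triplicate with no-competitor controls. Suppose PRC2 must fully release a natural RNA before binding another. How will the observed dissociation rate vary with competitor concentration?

Polarization reports how far fluorescein rotates during its few nanoseconds in the excited state. It falls when labelled RNA leaves PRC2 and stays free, so release followed by rebinding is invisible. You have at least 95 nM spare protein, assuming it is all active, and low competitor concentrations will mostly fill those empty sites. They will give little decay, and a fitted rate constant there can even exceed the off-rate because relaxation includes rebinding.

Could the dye create a competitor dependence that natural RNA lacks? It would have to hold the probe on PRC2 while an incoming RNA took over the binding site. A small, anionic fluorescein is unlikely to provide such a foothold, although it might shift the off-rate modestly. Could something else mimic or hide release? Warming from 4 °C lowers polarization, but it should finish within minutes and will also appear in your no-competitor controls. Micromolar amounts of a 20-mer barely alter viscosity. Quadruplex stacking could keep released probe somewhat polarized, but a small RNA multimer is far lighter than the PRC2 complex, so this would mainly shift the endpoint, which you should let float in the fit.

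If release must come first, competitor can only capture vacant protein and cannot shorten the life of an existing complex. You should therefore see almost no decay without competitor, then increasing displacement, with the initial rate of signal loss rising to a plateau. Once competitor comfortably exceeds PRC2, at roughly a micromolar and above, the normalized curves should superimpose and the observed rate constant should be independent of concentration, equalling the intrinsic off-rate. A rate that kept climbing roughly linearly after displacement was already complete would contradict your supposition and point to direct transfer through a transient complex holding both RNAs.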